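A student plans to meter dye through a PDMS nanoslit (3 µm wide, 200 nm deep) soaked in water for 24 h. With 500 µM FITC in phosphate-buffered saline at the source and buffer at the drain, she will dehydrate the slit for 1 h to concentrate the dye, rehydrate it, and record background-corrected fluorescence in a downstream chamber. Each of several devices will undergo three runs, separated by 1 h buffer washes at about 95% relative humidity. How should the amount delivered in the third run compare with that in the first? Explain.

During dehydration, water escapes through the PDMS, drawing solution into the slit and concentrating the dye there. Rehydration then lets the accumulated dye pass downstream. The dose depends on the source concentration, slit geometry and drying conditions, which are the same for each run.

Could the concentrated dye precipitate, blocking the slit or adding to later doses? Dye and buffer salts may well come out of solution during drying, but to affect the next run they would have to survive the wash. The salts redissolve readily, and FITC is charged and reasonably soluble at the pH of PBS. The slit holds only about 60 femtolitres per 100 µm of length, and dye diffuses that distance in roughly tens of seconds. An hour with a vast excess of buffer, at a humidity that largely stops further concentration, is ample to clear such a small deposit. Each run therefore starts from essentially the same state.

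The third run should deliver about the same amount as the first, within ordinary run-to-run scatter.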